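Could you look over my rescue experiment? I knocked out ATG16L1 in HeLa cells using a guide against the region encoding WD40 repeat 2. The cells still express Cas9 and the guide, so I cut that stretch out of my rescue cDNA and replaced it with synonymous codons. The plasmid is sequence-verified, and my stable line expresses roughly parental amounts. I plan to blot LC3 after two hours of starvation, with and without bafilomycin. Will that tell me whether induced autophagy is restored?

Yes, your plan fits the question. Editing this region causes trouble when the protein actually loses a repeat. The incomplete propeller can wipe out canonical lipidation and stop FIP200 binding even though its site survives. That is worse than losing the entire domain, which can itself cause hours of delay and poor basal degradation that one induced sample would overlook. Support for this is limited and other groups' findings are mixed, so test it directly if you ever make such deletions.

Your synonymous replacement encodes the wild-type protein, with all seven repeats, so run an ordinary rescue.

1. Plate parental, knockout and rescued cells at similar densities.
2. Incubate them in complete or starvation medium for two hours, each with and without bafilomycin.
3. Normalize LC3-II to a loading control, then subtract the drug-free value from the bafilomycin value to obtain flux.
4. Compare the lines across three independent experiments.

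If starvation raises flux similarly in parental and rescued cells while the knockout stays inactive, report that induced autophagy is restored.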